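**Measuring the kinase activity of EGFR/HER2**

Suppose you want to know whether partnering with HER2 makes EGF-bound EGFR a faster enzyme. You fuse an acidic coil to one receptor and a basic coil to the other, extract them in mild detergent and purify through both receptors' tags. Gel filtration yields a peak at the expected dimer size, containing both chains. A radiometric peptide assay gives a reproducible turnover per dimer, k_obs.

Before interpreting this number, establish which dimers produced it. EGF drives EGFR to pair with itself much more strongly than with HER2, and this purification can leave the two species mixed roughly equally. They coelute, and the mixture shows both bands. In an equal mixture, true heterodimer turnover lies anywhere between zero and twice k_obs, so k_obs is not even a lower bound. Evidence on typical proportions is limited, so determine yours.

1. Gauge the competition. Label the receptors with different fluorescent tags and run fluorescence-detection gel filtration with and without EGF and coils. Be suspicious if homodimers form readily while heterodimers require tethering.

2. Quantify the assayed pool, which is the most important step. Obtain the EGFR:HER2 molar ratio, R, by calibrated fluorescence, checking for drift across the peak. With only these two dimers present, the heterodimer fraction is f = 2/(R + 1). Thus R = 3 means half are heterodimers.

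3. Check by cryo-EM, counting both species before rejecting classes. Heterodimer ectodomains tilt relative to the micelle, whereas homodimers stand upright. Counts only approximate solution abundance.

4. Disrupt each dimer. Substituting a flexible linker for EGFR's dimerization arm, precursor residues 266–281, disrupts homodimers but preserves HER2 binding and HER2 phosphorylation in cells. Replacing HER2's arm, residues 270–285, impairs both readouts and supplies a negative control. Neither variant is validated for purification or kinetics, so remeasure composition.

5. Assay EGFR homodimers under identical conditions to obtain k_AA. Assuming independent contributions, heterodimer turnover is [k_obs − (1 − f) × k_AA]/f. Propagate the error in f. This mass balance is untested for these receptors, so compare it with the EGFR arm variant.

Until f is known, report the preparation's activity with the homodimer contribution undetermined. Even the corrected value describes tethered receptors in detergent, since their contacts in cells are transient.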